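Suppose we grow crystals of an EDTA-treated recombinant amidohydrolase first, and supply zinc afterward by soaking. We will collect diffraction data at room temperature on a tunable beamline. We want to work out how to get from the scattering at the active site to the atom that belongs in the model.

Each element emits at characteristic energies and loses most of its anomalous signal just beyond its absorption edge. Near 1 Å, zinc and manganese both scatter anomalously, so a peak identifies neither. Soaking needs checking, because EDTA-treated Trypanosoma brucei acidic leucine aminopeptidase crystallized with zinc can hold another metal, most likely manganese.

Therefore record fluorescence from crystal and solution blank at 0.98 Å. If zinc is missing or another transition metal appears, compare one crystal's anomalous maps at 0.98 and 1.305 Å. Zinc drops about fivefold, while manganese grows. Model what spectrum and maps jointly support.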